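Can a signal change when the thing it reports has not?

In cholera bacteria, the gene hutA is used as a sign of iron shortage. It rises in mutants lacking efflux pumps even in rich medium, while other iron-regulated genes stay level. The mutation has switched on an envelope stress response that also controls hutA.

In drug delivery, the dye DiD is used to follow tiny droplets into cells. Loading the droplets with curcumin dims the dye, for unknown reasons, so equal uptake can look like poorer uptake of the drug-bearing droplets.

The mechanisms differ, but each intervention has its own route to the readout.

**Exercise**

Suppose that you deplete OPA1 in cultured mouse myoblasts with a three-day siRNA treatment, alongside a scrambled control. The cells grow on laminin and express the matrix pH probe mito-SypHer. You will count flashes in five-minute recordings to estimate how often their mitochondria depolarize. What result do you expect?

**Solution**

The estimate is indirect, so the knockdown could move it by acting on the reporting step. Depolarization, like iron status or uptake, is the quantity wanted. The flash, like hutA or DiD, is what we see. It is a pH response, and its frequency equals depolarization frequency multiplied by coupling, the fraction of depolarizations that produce one.

The two examples err in opposite directions, so analogy can't supply the sign. That comes from fibroblasts, where OPA1 deletion can cut coupling roughly twentyfold without changing the depolarization rate. Suspect fewer flashes, then, falsely suggesting electrical quiet. Findings vary among laboratories, and partial depletion in myoblasts needs its own test.

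Titrate TMRM, starting near 20 nM, and film it concurrently with SypHer at least once per second. Identify events from TMRM alone, and then inspect SypHer in each region. Collect 60–200 depolarizations per condition over at least three experiments, and report frequency and coupling separately.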